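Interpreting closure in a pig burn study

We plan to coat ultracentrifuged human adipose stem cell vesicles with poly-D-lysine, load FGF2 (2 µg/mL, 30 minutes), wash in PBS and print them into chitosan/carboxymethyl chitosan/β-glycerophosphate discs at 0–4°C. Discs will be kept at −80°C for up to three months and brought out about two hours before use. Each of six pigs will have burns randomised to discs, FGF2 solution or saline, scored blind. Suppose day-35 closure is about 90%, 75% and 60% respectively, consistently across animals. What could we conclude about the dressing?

The FGF2 can be lost at several points between tube and wound. It is cationic, like poly-D-lysine, so much may stay unbound and leave in the wash. Some of the remainder may stay trapped in the gel or be digested in wound fluid. The delivered dose is therefore unknown, and the chitosan disc could itself improve healing by covering the wound and keeping it moist.

Freezing and thawing could also rupture vesicles or alter the gel. However, degradation is slow at −80°C, and two hours of warming is brief beside the time spent on a warm wound. More decisively, closure is measured after all these losses. Damage might have reduced the benefit, but would hardly create a 30-point advantage over saline. Randomisation within each pig and blind scoring make that advantage credible.

The supported conclusion is that the complete dressing, as stored and handled, improves day-35 closure in this model by about 30 percentage points over saline and 15 over the FGF2 solution tested. Assigning the benefit specifically to the vesicles or their FGF2 would require blank discs and discs with unloaded vesicles, but the conclusion about the whole dressing stands.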